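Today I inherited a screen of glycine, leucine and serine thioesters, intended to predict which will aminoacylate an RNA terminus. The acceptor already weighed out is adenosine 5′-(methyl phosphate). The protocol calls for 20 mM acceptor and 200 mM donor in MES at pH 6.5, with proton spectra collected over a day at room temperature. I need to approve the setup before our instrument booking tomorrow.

The methyl group makes this phosphate a singly charged diester, just like the linkage at RNA's last residue. With AMP, I would switch to adenosine, because a monoester suppresses the reaction, probably through its extra charge raising the diol's pKa. That extra charge is absent here, so I'll approve the protocol as written. Yield will be the H1′ area of the 2′-, 3′- and bis-esters over that of all acceptor species. Experience with such models varies among labs, so I'll check the winners on duplex RNA as usual.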